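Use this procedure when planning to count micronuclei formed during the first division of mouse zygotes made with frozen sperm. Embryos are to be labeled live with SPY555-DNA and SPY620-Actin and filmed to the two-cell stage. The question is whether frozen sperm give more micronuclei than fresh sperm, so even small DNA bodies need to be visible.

1. Set aside two sibling groups of about ten. Remove the zona pellucida from one with brief acid Tyrode's treatment, then rinse promptly in KSOM. Stripped mouse zygotes reportedly label far better with this mix, so routine intact staining could leave small micronuclei harder to see.
2. Incubate both for 1.5 hours (37°C, 5% CO2, no oil) in 500 µl of KSOM containing 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin. Parallel staining keeps the comparison fair.
3. Transfer to KSOM with 1:1,500 of each dye, under mineral oil.
4. Measure each channel minus background at matching stages, with common exposures set below saturation on the brighter group. The DNA channel decides, and its own gain is uncertain.
5. Track mitotic timing and cleavage, including undyed intact and stripped controls, because harm from removal has not been ruled out.
6. If DNA signal clearly improves and division is unimpaired, strip embryos from both sperm sources and set exposures on stripped ones. Otherwise, leave all of them intact.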